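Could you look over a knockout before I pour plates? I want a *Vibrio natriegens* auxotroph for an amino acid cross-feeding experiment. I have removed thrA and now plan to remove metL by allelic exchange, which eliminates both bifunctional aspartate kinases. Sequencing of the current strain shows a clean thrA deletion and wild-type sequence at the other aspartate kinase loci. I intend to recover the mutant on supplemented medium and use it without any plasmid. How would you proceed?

Go ahead with supplementation. Feeding appears to fail in this species when a deletion abolishes diaminopimelate (DAP) synthesis, and that situation calls for a complementing gene beforehand. Your other aspartate kinases are intact, so the cells will keep making their own DAP.

Delete metL as planned, supplying threonine and methionine at 0.2 g/L each, which supports this double mutant. Verify the deletion by PCR from outside the homology arms and by sequencing. Then confirm the auxotrophy on salt-supplemented minimal medium with and without the two amino acids. You need no helper plasmid.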